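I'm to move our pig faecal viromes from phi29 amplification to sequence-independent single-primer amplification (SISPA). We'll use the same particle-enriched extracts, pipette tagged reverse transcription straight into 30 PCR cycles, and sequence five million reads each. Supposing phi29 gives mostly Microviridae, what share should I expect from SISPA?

Variation between pigs is the obvious worry, but reusing the extracts removes it. What bothers me is that both routes begin with random primers finding an open strand. Methods that lean on one step inherit its errors together. Different tree-building programs, for instance, can all put a bacterium in the wrong genus when fed one faulty alignment.

Priming could be my alignment. Phi29 favours small single-stranded circles such as Microviridae. Reverse transcriptase also copies DNA, probably preferring single strands, and leftover tagged primer could add the second tag during PCR. I might mistake two inflated shares for pig biology.

In enriched human stool, this SISPA can yield as many Microviridae as phi29 without any second-strand step. Labs' results are mixed, and for pigs it's only a suspicion. I'll provisionally expect a similar share, and won't count that as confirmation. To check, I'll spike an extract with known amounts of single- and double-stranded DNA and see whether each workflow shifts their ratio.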